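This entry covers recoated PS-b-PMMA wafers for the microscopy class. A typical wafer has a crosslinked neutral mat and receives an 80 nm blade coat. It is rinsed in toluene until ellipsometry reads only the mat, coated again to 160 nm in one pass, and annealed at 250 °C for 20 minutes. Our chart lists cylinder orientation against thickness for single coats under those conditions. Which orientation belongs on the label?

Use the chart's entry for 160 nm.

1. Read the coating record for what remained beneath the last pass. Recoating can change orientation when an earlier block copolymer layer survives, apparently because the layers order separately before merging. Here the rinse left only the mat, so the wafer carries one coat with no internal boundary.
2. Confirm the final thickness at several positions, subtracting the mat. The chart refers to block copolymer thickness, and blade coats can vary along the stroke. The discarded 80 nm contributes nothing.
3. Check that the polymer batch and hotplate settings match the chart, since either can affect ordering in any film.
4. Assign the orientation listed for a single 160 nm coat. This reference matches both the thickness and the way the present film was deposited, so thin-layer controls and a timed annealing series are unnecessary.
5. Take the usual quality control image and file it with the label. This catches ordinary faults, such as dust or damage to the mat, before the wafer reaches the class.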